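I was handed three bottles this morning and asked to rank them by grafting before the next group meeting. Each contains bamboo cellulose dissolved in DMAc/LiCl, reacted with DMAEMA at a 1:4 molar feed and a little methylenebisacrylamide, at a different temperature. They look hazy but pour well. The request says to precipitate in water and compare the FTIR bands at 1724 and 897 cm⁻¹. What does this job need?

That crosslinker could have made PDMAEMA microgel. Water would lock it inside the cellulose, beyond any washing, and could inflate my ratio tenfold or more. The particles should be roughly 30 µm across, so I can spin them out first. I'll dilute fivefold with DMAc/LiCl, centrifuge at 1,450 × g for 10 minutes and pass the supernatant through a 10–16 µm sinter. Only then will I precipitate, wash, dry and rank by I(1724)/I(897). I'll also work up an unseparated portion of each bottle to see how large my own bias is.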